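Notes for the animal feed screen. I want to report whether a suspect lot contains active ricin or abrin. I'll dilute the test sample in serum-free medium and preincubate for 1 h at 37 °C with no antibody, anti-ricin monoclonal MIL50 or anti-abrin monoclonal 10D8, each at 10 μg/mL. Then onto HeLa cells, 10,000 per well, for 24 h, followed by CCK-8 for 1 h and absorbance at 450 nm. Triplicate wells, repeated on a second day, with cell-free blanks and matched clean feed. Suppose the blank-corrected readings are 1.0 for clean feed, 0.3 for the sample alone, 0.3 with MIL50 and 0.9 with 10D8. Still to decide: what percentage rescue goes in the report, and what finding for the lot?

If the report proved wrong despite good blanks and clean feed, one place to look would be whether 10D8 raised the signal without neutralising anything. Added protein can help cells in serum-free medium, but it would have to triple the reading from 0.3 to 0.9. The same concentration of MIL50 did nothing, and the cell-free blanks address direct dye reduction. A nonspecific effect of that size is implausible, as is selective antibody rescue from a mycotoxin or general feed toxicity.

A second possibility is missed ricin. Failure of MIL50 to rescue is weak evidence alone, because abrin would go on damaging those cells, and no ricin spike shows that the antibody worked. The 10D8 wells are more informative, since any ricin remains active there and the signal still reaches 0.9. Ricin therefore cannot account for much of the toxicity. The remaining 0.1 could reflect incomplete neutralisation, ordinary variation or a minor second toxicant, so traces are not excluded.

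Rescue should be expressed as the share of lost signal that the antibody restores. The sample lowers the reading by 1.0 − 0.3 = 0.7, and 10D8 restores 0.9 − 0.3 = 0.6, giving 0.6/0.7, or about 86%. The figure of 90% describes viability relative to clean feed.

The report should give 86% rescue with anti-abrin 10D8 and 0% with anti-ricin MIL50. The lot screens positive for active abrin, with no ricin activity detected in the tested sample at this dilution. It should be withheld from use and referred to the appropriate authority or reference laboratory for confirmation and quantification.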